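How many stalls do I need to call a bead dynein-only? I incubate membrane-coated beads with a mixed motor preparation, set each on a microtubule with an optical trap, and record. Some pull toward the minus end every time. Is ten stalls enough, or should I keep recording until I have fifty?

Even fifty would tell you only which motors engage in that orientation. Kinesin could be sitting out of reach. Raise the bead off the surface, cut the trap briefly to let it tumble, then recapture it and try the same microtubule again. Clear plus-end stalls mean it has both motors. Count each active placement as one trial. Assuming independence, your chance of overlooking a motor in n placements is pⁿ + (1−p)ⁿ, with p estimated from the fraction of one-way beads that initially go plus-ward. With an even split, six placements bring that below 5%.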